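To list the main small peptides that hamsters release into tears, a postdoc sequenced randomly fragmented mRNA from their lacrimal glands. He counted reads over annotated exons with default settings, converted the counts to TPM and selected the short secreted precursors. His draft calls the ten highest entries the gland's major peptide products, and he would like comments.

Most analysts would also reach for default exon counts. However, exons include untranslated sequence, and deep coverage along a lengthy 3′ end can carry a scarcely produced peptide into the top ten.

Please rerank by coding depth, which is the number of bases aligned within the precursor's coding sequence divided by its length. Then open each leading gene in a genome browser. Demote any whose standing came from reads beyond the stop codon. Describe the remainder as candidates until the peptides have been measured in tears.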